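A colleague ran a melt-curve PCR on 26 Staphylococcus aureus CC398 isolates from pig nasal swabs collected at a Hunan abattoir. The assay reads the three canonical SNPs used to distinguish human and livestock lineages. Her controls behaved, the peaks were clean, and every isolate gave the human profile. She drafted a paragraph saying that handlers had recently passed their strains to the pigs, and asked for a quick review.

The allele calls are probably right, but they only exclude the classic livestock lineage of Europe and North America. China has a separate, decades-old animal-adapted clade, including pig MRSA, that gives the human profile. These peaks therefore cannot establish recent spread from handlers.

She should sequence the isolates and build a recombination-masked core-genome tree. The essential addition is Chinese animal genomes, including methicillin-susceptible ones, alongside regional worker and patient genomes and international references. She should then map host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak onto every clade.

Isolates in a supported clade with Chinese animal strains, and without a complete immune evasion cluster, are regional livestock CC398. Finding tet(L) strengthens that call, whereas tet(M) is typical of the classic clade. Isolates that cluster with human strains, generally retaining immune evasion genes, are human-associated. Other placements stay unresolved.

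Farm sampling is too thin to say how common the regional clade is, so the paragraph should wait for her own tree.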